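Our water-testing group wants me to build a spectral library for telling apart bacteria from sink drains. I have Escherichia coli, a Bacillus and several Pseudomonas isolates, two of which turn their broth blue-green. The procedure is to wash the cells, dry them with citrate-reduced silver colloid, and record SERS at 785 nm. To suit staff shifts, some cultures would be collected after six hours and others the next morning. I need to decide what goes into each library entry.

I cannot pool those harvests yet. Drying apparently releases what washed cells contain, so even an exported pigment could define an entry. A pyocyanin producer might look like pigment at 6 hours and like nucleobases at 3 or 24 hours, despite its coloured overnight broth. My library could then treat one isolate as two organisms.

I will start every isolate at an optical density of 0.15 and sample early exponential, late exponential and stationary growth. I will equalise harvests to 0.3 and plate them, as normalising cannot remove loading effects. After identical washing and drying, I will average around each ring and compare full patterns with pyocyanin and nucleobase standards on our silver.

Blank colloid, sterile broth, filtered final wash and supernatant from undried mixtures should help separate carry-over from release. The evidence is limited and isolates differ, so each needs its own triplicates on three days. Then I will fix a reproducible harvest time for both references and unknowns, and arrange the shifts around it.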